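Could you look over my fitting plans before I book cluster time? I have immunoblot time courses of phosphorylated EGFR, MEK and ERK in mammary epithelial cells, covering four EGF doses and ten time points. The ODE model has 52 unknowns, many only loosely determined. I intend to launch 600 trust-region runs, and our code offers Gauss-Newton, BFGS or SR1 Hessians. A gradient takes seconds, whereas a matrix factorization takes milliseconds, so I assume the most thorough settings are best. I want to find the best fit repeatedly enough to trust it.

The setting to reconsider is the subproblem solver. Choose the two-dimensional one, which searches only combinations of the gradient and Newton directions. With any of your three Hessians, the full exact solver usually delivers fewer good fits per gradient evaluation, even if factorization costs nothing. The likely cause is greater exposure to errors in the approximate curvature. With SR1, that includes negative curvature that often leads nowhere useful.

Your code should do the following with gradient g, Hessian estimate B and radius Δ.

1. Scale for the bounds. Collect in v the distances to the finite bounds in the direction of −g, then set D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).
2. Find −H⁺ĝ using SVD least squares. When H has a negative eigenvalue beyond roundoff, substitute the eigenvector of the most negative one.
3. Build an orthonormal basis Q from this vector and ĝ, keeping one column if they are parallel.
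4. Find the exact minimizer q of ĝᵀQq + ½qᵀQᵀHQq within ‖q‖ ≤ Δ. Your step is DQq.
5. When a step leaves the bounds, compare truncation, the constrained gradient step and reflection, repeated if needed. Keep the largest predicted decrease, and refuse steps predicted to go uphill.

Use realistic, finite bounds. Begin with Gauss-Newton while updating BFGS in the background, and change over for good once the radius has stayed fixed for 50 iterations running. That threshold is empirical and will not suit every model. BFGS or SR1 alone may finish sooner yet find the best fit less often.

Other groups report mixed experience with the two solvers, so run both on the same subset of starts first. A success ends within two negative log-likelihood units of the best fit from either. Compare both total successes and successes per gradient evaluation, recording the frequency of indefinite H and unchanged radii. Go exact only if it is clearly ahead.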